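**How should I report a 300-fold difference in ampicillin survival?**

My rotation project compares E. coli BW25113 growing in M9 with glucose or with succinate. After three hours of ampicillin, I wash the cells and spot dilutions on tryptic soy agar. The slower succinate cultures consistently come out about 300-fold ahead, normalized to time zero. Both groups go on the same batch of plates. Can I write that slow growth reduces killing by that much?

**Best answer:** For now, call it colony-forming recovery on tryptic soy agar, and say that the difference in killing may be much smaller. Ampicillin survivors can have damaged walls and die on rich plates even though they would recover in M9. Fast cultures can lose well over nine-tenths of their survivors this way while slow cultures lose few, so identical plates do not cancel the error.

Recount by most probable number (MPN). Wash and restore the sample volume using drug-free M9 with that culture's carbon source. Run replicate tenfold series in the same medium, 50 µL into 450 µL, far enough to leave sterile wells. Three series give only about fivefold precision, so use more, along with independent cultures. Incubate without letting the wells dry until no new ones turn cloudy, allowing lag plus roughly 28 doublings. Look up the MPN and divide by a time-zero MPN.

Spot the same suspensions too, since the size of this loss is known for few strains. If the MPN-to-colony ratio differs between glucose and succinate, report the effect from MPN.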